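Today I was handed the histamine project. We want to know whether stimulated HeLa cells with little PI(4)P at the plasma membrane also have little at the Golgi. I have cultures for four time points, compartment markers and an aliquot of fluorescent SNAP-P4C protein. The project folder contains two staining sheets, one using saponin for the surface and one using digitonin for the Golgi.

Following both sheets would give me two average time courses that could fall together even if different cells were responding. I need both signals from each cell. Those sheets reflect how antibodies behave, whereas my recombinant probe shows both pools in saponin. It also shows endosomes, so I need to mark those too.

I'll pour on 37°C PBS with 4% paraformaldehyde and 0.2% glutaraldehyde, allow 20 minutes at room temperature, rinse twice and quench for 20 minutes in 50 mM ammonium chloride/PBS. Then I'll work on ice, washing with 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂ at pH 7.2. That buffer also carries my stain of 500 nM probe, 0.5% saponin and 5% BSA for 45–60 minutes. Three cold washes precede 2% paraformaldehyde, with 10 minutes on ice and 10 off. Finally I'll quench, rinse and mount.

I'll plot each cell's background-corrected Golgi mean against its surface mean. Since the supporting evidence is mainly qualitative, I'll check that PI4KIIIβ-IN-10 and GSK-A1 preferentially deplete those respective signals.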